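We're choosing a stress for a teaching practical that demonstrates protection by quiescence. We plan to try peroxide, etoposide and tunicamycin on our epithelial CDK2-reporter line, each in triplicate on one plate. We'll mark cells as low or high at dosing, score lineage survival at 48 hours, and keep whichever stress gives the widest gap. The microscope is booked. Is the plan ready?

You are ranking treatments by a pooled score, and each treatment may alter what goes into the pool. Merging unlike responses weakens a signal, so the ranking can reflect the mixture more than the effect. Electrophysiologists see this when a stimulation frequency makes neurons fire at two opposite phases: the peaks cancel in the usual score, and a highly effective frequency looks poor.

Your high group will mix cells that keep cycling with cells that stress makes quiescent, which survive better. Depending on the stress, anywhere from about a sixth to nine tenths convert. If they survive like already quiescent cells, 80% conversion leaves only a fifth of the gap. You could discard the stress against which quiescence protects best.

Extend the booking so that you can read CDK2 every 12 minutes, from the day before dosing through the full 48 hours. Use each whole trace, daughters included, to assign a lineage as already quiescent, converting or persistently cycling, disregarding drops immediately before death. For every stress, report those shares and three survival curves, but because early deaths pile up in the persistent class, rank on the subsequent quiescent-versus-persistent gap among living cells classified at a fixed time after most conversions. Before adopting the winner, run wild-type and p21-knockout cells with stress and vehicle. The knockouts lack spontaneous quiescence, so protection should appear as a survival penalty specific to stress.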